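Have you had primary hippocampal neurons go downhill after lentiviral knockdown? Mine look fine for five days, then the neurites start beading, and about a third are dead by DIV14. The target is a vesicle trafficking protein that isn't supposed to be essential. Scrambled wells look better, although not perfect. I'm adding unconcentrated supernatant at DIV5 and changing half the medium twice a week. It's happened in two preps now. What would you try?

My best bet is toxicity from the crude supernatant, since scrambled wells also suffer, with hairpin toxicity on top. Pellet the virus through 20% sucrose, resuspend in PBS, and use the lowest dose that gives adequate knockdown, matching titers between viruses. Save conditioned medium beforehand and return the neurons to it after overnight exposure.

The delayed onset also fits an off-target effect or a real requirement for your protein, since neurons often need trafficking genes that cell lines can spare. Feeding stress is less likely, but if untreated wells decline too, change just a third weekly and avoid edge wells.

On the next plate, compare untreated cells, mock packaging supernatant, and scrambled, current and independent hairpins across three threefold dilutions. Measure knockdown around DIV10, before cells die. Damage from mock supernatant implicates the medium, while dose-dependent damage with scrambled suggests viral or shRNA load. If only one hairpin kills at equal knockdown, drop it.

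If both kill, try rescue with an shRNA-resistant cDNA. Rescue would mean the death is real biology, so assay earlier or use partial knockdown. If it fails, switch to CRISPRi.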